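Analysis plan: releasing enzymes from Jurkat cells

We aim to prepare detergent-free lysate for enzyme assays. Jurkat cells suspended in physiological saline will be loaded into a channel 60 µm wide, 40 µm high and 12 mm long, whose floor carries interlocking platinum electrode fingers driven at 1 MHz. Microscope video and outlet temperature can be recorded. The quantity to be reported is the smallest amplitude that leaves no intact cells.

All thresholds will be measured during continuous pumping, as a function of speed. Watching resting cells would be simpler, but in saline at this frequency negative dielectrophoresis drives them from the strong field at the finger edges to the weak field over the centres. They can survive there at amplitudes that lyse cells carried across successive edges. A stationary test could therefore give an inflated threshold or none, and extending it could lyse cells by heat.

1. We will calculate mean speed as u = Q/(width × height), where Q is flow rate, and transit time as length/u. Our starting rate of 13 µL/hr gives about 1.5 mm/s and 8 seconds.
2. With the power off, we will pump for at least 10 seconds, until flow is steady, and verify that intact cells exit.
3. Still pumping, we will apply the highest amplitude and film both ends, preferably where widening slows the cells.
4. Scoring will begin after several transit times, because cells near walls lag.
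5. Lysis will count as complete when moving cells enter but neither cells nor streaks appear at the outlet. We will ignore cells already stuck to walls and rule out accumulation over the fingers.
6. We will switch off, verify that cells return, and allow cooling.
7. We will descend in roughly 1 V steps until survivors appear, then repeat at higher speeds, expecting higher thresholds.

Runs will be short and will be excluded if the outlet approaches 50 °C, which can happen within a minute. That limit comes from red cells, so our cells and enzymes may need a lower one.

Each lowest successful amplitude will be reported with its speed and channel geometry. Evidence for stationary survival is qualitative, and video can miss survivors, so effluent counts will confirm each setting.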